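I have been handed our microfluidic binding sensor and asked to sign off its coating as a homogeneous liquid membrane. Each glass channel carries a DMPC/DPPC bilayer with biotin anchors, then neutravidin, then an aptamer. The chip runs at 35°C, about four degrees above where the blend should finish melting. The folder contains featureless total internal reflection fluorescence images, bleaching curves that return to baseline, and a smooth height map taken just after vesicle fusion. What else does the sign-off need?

Above all, I need atomic force microscopy of the same bilayer before and after neutravidin goes on. That smooth map predates the protein, and this close to melting, coupling can apparently induce gel nanodomains. A tip cannot enter the sealed channel, so I will coat an open piece of the same glass, scan 3 µm fields at 35°C, incubate with protein for an hour at the chip's loading, and rescan.

Could the optical files spare me this? They cannot, since evanescent illumination does nothing for lateral resolution, and anchors will refill a bleached area by going around small patches.

Speed is more informative. I will give a spare channel plain DMPC with matching anchors and protein, briefly bleach uniform discs in both channels at 35°C, and calculate D = 0.224 × radius²/half-time. Obstacles might cost only a tenth or two of the reference value, so I need replicates.

The evidence comes from one lipid pair and one linker, and bumps could be protein clusters. I will therefore scan coated DMPC too, and see whether warming reversibly erases any patches. Until then, I can sign only for connected fluid.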